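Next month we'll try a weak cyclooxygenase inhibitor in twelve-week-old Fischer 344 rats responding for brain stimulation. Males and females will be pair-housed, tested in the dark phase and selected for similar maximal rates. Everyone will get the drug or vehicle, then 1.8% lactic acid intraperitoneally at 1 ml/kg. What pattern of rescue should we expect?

You are assuming that an identical injection sets every subject an identical problem. Whenever one group is less disturbed by it, a feeble remedy has less to overcome there. Your males may show only a small rightward curve shift, readily reversed, while females lose maximal rate and stay depressed. You could end up calling the drug male-specific by mistake.

Fischer 344 males can need 5.4% to match females at 1.8%, despite equal baselines. Nobody knows why, and other labs get mixed results, so check with rising concentrations in a few of each sex. Don't move everyone to 5.4%: scant evidence suggests that one injection can nearly eliminate female responding, with deficits remaining after two weeks. Pick a concentration for each sex that partly lowers maximal rate by a similar amount, confirm return to original baselines, and report efficacy separately alongside each concentration.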